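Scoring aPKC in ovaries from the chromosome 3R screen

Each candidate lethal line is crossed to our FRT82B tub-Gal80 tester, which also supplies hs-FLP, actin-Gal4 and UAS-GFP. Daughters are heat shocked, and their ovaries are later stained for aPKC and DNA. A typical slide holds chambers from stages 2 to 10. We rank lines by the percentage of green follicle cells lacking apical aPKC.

Green cells on these slides come from Gal80 loss and, from stage 6, potentially from incomplete repression, probably because Gal4 is too abundant. The second group is non-mutant and can push a strong candidate down the ranking.

1. Assign stages first and rank lines using stage 5 or younger, to avoid this dilution.

2. Record GFP at each stage in a matched cross without FLP, because the cutoff rests on limited observation.

3. Retest late phenotypes against FRT82B ubi-nlsGFP, scoring GFP-negative cells. This takes Gal4 out of the genotype call.

4. Free ovarioles carefully with needles, fix, and only then transfer with 1000 µl tips. Rough handling removes GFP and aPKC together from apparently healthy cells, creating false hits.

5. Seek a twin spot for each negative patch, ignoring the naturally brighter polar and stalk cells. Question leftover GFP or faded adjacent nurse cells, and reject condensed DNA with diffuse nuclear signal, as these suggest injury.

6. Handle clone-free control ovaries identically, because visual checks may miss some damage.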